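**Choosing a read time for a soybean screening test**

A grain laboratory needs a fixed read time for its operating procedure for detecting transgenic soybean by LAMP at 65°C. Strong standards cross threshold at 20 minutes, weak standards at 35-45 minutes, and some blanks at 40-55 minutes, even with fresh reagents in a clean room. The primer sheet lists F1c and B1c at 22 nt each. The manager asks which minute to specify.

Those 22 nt stems deserve attention first, because long inner primers can feed false amplification, and no cutoff separates overlapping blanks and standards. Shorten F1c and B1c together at the 5′ end, making pairs near 17, 15-16, 14 and 12 nt. Change nothing else. Test all four for 90 minutes with replicated standards and blanks, and adopt the quickest of those with the quietest worst blank. If none is clean, change target site. Set the read time only after about 20 negatives and dilutions in grain extract, since sensitivity may change.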